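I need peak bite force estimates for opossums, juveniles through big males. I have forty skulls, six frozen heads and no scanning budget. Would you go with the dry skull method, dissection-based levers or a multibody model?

I'd use dissection-based levers on the six heads to calibrate dry skull estimates for all forty. The dry skull method alone tends to underestimate force, though it will do for relative comparisons. Multibody modelling only pays off if you need chewing dynamics.

Weigh each jaw closer and divide by density (1.06 g/cm³) and fascicle length for cross-sectional area. Multiply by 30 N/cm², sum moments for both sides and divide by the distance from joint to canine or molar, at a standard gape. Report sensitivity to 25 to 35 N/cm².

Photograph attachments before removing muscles, then clean those skulls and apply the dry skull method to get your correction. Check whether it changes with size, and if all six are adults, flag the juvenile values as extrapolations.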